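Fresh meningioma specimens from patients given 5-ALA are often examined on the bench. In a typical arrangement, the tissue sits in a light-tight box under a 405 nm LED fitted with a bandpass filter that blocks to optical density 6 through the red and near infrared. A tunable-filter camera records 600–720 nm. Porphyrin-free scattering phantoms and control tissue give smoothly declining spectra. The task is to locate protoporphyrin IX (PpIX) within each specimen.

The choice of baseline follows from the light that reaches the detector. Tissue autofluorescence declines between 600 and 720 nm, which is why a non-increasing baseline is customary. The custom fails on instruments that make blue light by filtering a white lamp. Some long-wavelength light escapes the filter and reflects from the sample, and the sum can then slope in either direction.

This box contains a narrowband LED behind a strongly blocking filter, and its blanks decline as expected. There is no lamp leakage to accommodate, so the customary model is appropriate.

After dark and spectral-response correction, fit each spectrum with nonnegative amounts of PpIX and its photoproducts, plus the non-increasing baseline. Obtain the coefficient covariance from s²(AᵀA)⁻¹, where s² is the residual variance and A is the design matrix. For PpIX amplitude a with 99.99% confidence half-width h, display the pixel at opacity max(0, 1 − h/a), using zero when a is zero.

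The result shows where PpIX is detectable. Expressing it as concentration additionally requires reflectance correction and phantom calibration.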